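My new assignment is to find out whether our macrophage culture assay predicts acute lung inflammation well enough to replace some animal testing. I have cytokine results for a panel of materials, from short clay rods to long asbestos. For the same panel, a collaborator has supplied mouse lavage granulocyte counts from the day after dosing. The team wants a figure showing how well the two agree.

Most people would begin by correlating cytokines with those counts. But lavage can place long mineral fibres too low, perhaps because cells stay in congested regions, and I could end up rejecting a good assay. I will first request histology of unwashed lungs, matched for dose and day, with inflammatory lesions scored on coded slides from every lobe. My reference ranking will use both measures. Materials with badly inflamed tissue but middling counts will appear as unresolved. The bias is too poorly characterised for me to correct it numerically.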